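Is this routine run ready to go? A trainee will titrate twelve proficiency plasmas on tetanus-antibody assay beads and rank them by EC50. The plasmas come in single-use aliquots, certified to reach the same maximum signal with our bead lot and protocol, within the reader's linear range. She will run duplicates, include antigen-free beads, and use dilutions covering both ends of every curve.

Freeze–thaw damage would be most people's concern, but single-use aliquots avoid repeated thawing.

The scoring takes more thought, because a midpoint records where a curve falls and ignores how high it started. It misranks samples when their starting heights differ substantially. Unselected plasmas in bead assays can plateau orders of magnitude apart, for reasons still unknown, and EC50 then gives the low curves too much credit.

Your panel, though, is certified to share a plateau under the very conditions you will use. There is no meaningful difference in height for the fit to throw away. What separates these samples is how far they can be diluted before the signal drops, which is exactly what EC50 measures.

The run is ready. Have her fit the usual four-parameter curves and rank the plasmas by EC50, with the largest reciprocal dilution as the strongest.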